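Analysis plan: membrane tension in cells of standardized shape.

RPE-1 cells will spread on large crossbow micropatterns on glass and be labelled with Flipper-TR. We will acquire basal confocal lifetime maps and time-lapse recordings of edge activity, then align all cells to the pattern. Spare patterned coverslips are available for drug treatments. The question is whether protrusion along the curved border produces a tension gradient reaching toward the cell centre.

**Baseline.** We will arrest actin on spare coverslips with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. Maps from cells that retain the pattern's shape will be averaged and subtracted from each untreated map.

**Rationale.** A border-minus-centre contrast would be positive even in arrested cells. Their outer 1–2 µm stays high, probably because the section includes free membrane reading about 0.25 ns above attached membrane. This can rival the roughly 0.2 ns gradient sought. A reference of identical shape shares the rim and approximately cancels it.

**Outcome.** Corrected lifetimes in protruding sectors will be averaged in 0.5 µm bins of edge distance d. For each cell we will fit τ(d) = a − G·d over one common window, provisionally 3–10 µm, and report G in ns/µm. The start will be set where uncorrected, non-protruding profiles flatten.

**Validation.** Because this window is not benchmarked, we require near-zero slopes at non-protruding and arrested edges, and a stable G when the start moves 1 µm inward. Thin lamellipodia may leave some residual mixing.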